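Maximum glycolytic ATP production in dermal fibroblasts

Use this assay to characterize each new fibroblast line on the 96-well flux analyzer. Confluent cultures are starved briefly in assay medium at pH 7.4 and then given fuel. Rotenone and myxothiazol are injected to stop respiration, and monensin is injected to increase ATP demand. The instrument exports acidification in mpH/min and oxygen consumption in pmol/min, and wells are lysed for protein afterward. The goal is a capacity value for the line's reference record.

1. Lay out glucose wells, glutamine-only wells, pyruvate-only wells and cell-free blanks. The sugar-free groups are essential, because acidification after these drugs is not necessarily all glycolytic. They can show a floor near a sixth of the glucose value. Its cause is unsettled and its generality is untested, so measure it for every line.
2. Give all groups the same starvation, injections and timing. Baseline readings cannot stand in for these controls, as cells on glutamine may show nothing until they are drugged.
3. Subtract the blanks and divide by each medium's buffering power in mpH/pmol H⁺. This puts different media on a common scale of proton production.
4. Remove respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. Full inhibition makes this term zero, which is why it leaves the floor untouched.
5. Assign one ATP per proton and divide by protein. Call the final glucose rate G and each sugar-free rate B. The conversion presumes negligible growth and is fully validated only for glucose.
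6. Enter G, B and B/G in the record so that readers can see the possible overstatement. Mark B as apparent capacity, because it is not evidence of glycolysis from glutamine or pyruvate.
7. Work out G − B within each independent experiment and mark it as a sensitivity estimate, since the same background may not occur with glucose. Never deduct B from rates taken before the drugs.
8. Compute total capacity, the sum of the glycolytic and oxidative maxima, and any flexibility index both with and without B. These inherit the floor, so rely on conclusions common to both versions.
9. If the absolute value is important, compare lactate release and proton production over one interval in glucose and glutamine wells. Avoid pyruvate here, because it can become lactate without net acidification. Excess acid of about B in glucose wells supports subtracting, while agreement favors leaving G alone.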